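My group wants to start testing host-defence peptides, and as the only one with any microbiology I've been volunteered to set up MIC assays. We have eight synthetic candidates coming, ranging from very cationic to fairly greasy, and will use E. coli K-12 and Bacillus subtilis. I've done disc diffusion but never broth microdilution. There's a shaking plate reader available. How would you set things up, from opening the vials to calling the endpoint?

I'd use broth microdilution in round-bottomed polypropylene plates, since cationic peptides stick to polystyrene and look weaker.

- Warm the vials to room temperature and spin before opening. Make 2.56 mg/mL stocks, corrected for net peptide content, in sterile water, or DMSO for greasy candidates. Freeze in low-binding aliquots without filtering.
- Prepare twofold dilutions at ten times final strength in 0.01% acetic acid with 0.2% BSA to limit adsorption. Test 64 to 0.125 µg/mL, which makes DMSO 2.5% at the top, so include matched solvent controls.
- Grow both strains to mid-log phase in Mueller-Hinton broth, then dilute for a final 5 × 10⁵ CFU/mL. Confirm by plating, as CFU per OD differs between species.
- Add 90 µL of bacteria to 10 µL of peptide. Include growth, sterility and peptide-only wells, plus polymyxin B for E. coli and vancomycin for Bacillus.
- Incubate covered and static at 37 °C for 18 hours.

The MIC is the lowest concentration without visible growth. Check for Bacillus pellicles and for precipitate in the peptide-only wells. Run duplicates on three days and report the median, expecting twofold variation.

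Plain broth is a sensitive first screen, while cation-adjusted broth is better for comparison with clinical standards. Save the shaking reader for growth curves in flat-bottomed plates, and practise with the antibiotics before spending any peptide.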